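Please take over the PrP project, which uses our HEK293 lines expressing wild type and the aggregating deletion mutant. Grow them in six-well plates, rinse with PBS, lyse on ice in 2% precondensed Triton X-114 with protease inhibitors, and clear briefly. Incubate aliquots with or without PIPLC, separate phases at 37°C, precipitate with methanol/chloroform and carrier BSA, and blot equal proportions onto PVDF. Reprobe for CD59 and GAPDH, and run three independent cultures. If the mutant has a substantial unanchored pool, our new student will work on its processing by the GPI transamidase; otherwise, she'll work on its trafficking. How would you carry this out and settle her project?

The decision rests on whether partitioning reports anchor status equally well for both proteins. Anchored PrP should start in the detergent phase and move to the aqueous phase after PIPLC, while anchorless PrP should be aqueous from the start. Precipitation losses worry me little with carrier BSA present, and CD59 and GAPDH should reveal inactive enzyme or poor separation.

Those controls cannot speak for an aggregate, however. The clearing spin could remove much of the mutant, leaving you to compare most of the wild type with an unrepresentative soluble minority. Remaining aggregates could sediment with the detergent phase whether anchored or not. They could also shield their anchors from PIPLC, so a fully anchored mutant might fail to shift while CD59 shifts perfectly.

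If an aggregate can hide its lipid from the enzyme, can it hide it from the detergent too? Small aggregates with buried anchors could stay aqueous without PIPLC, which is precisely what you would score as unanchored. All three cultures would repeat the error. Denaturation therefore has to precede the first separation, and doing it before clearing also limits the other aggregate problems.

I would treat the lysate with 3 M guanidine, dilute it and separate, keeping the aqueous phase for blotting. Because leftover guanidine can inhibit PIPLC, I would then dilute the detergent phase to about 0.04 M guanidine before digesting, checking that CD59 shifts. If the mutant now enters the detergent and is released by PIPLC, assign trafficking. Choose the transamidase only if a substantial pool still behaves as unanchored after denaturation.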